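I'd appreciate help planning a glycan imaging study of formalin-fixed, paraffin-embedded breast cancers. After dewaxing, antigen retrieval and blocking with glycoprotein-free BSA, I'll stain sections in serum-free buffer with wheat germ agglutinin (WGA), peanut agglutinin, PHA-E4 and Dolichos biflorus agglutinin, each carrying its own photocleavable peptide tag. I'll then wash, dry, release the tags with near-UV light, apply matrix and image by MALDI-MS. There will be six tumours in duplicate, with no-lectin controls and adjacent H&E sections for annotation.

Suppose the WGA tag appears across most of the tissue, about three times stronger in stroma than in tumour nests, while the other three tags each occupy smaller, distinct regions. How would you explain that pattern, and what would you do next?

Let's start with what the instrument sees: a released tag, marking where a lectin stayed after washing. WGA recognises N-acetylglucosamine and sialic acid, which are widespread on cell surfaces and matrix glycoproteins, so we expect broad staining. The other three need more restricted structures: exposed Gal-GalNAc for peanut agglutinin, bisected N-glycans for PHA-E4 and terminal alpha-GalNAc for Dolichos.

Could we get that WGA image without sugar binding? Tagged protein might stick to collagen, and our no-lectin control wouldn't reveal it. But stickiness would have to supply much of the stromal signal, despite blocking and abundant genuine ligands. If the tag chemistry were responsible, we would also expect a shared stromal background in all four channels. Their distinct patterns argue against that, although they cannot exclude something peculiar to WGA.

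We might also wonder whether WGA binds glycans on PHA-E4 or Dolichos lectin. That would add signal within their small territories, so it cannot explain staining across the section. Finally, stroma and nests may give different ion yields, which could alter the threefold ratio, so we shouldn't translate it into three times as much glycan.

Our likeliest explanation is real glycan binding, with accessible WGA ligands enriched in stroma and the other motifs confined to particular regions. Next, we map those regions onto the H&E in each tumour and stain adjacent sections with WGA alone, with and without chitin hydrolysate, expecting competition to remove most of the signal. Sialidase pretreatment will show the sialic acid contribution, and fluorescent WGA will check the stromal ratio independently of ionisation.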